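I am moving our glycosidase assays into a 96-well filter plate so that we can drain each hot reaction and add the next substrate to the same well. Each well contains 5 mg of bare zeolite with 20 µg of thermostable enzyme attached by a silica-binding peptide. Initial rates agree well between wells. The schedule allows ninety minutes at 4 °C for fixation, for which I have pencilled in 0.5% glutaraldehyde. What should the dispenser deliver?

Dispense 100 µL of 10% glutaraldehyde in pH 6 phosphate per well. Seal, mix throughout your cold step, and rinse thoroughly.

The tag binds reversibly and the mineral offers no amines, so only a protein network secures the enzyme. At 0.5%, perhaps half could remain free to detach and drain away, making later substrates look poor.

Evidence for this dose is narrow, so check spare treated and untreated wells with 1 M betaine, pH 6, three times for five minutes at room temperature. Only untreated wells should yield active filtrates, and treated solids should remain active.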